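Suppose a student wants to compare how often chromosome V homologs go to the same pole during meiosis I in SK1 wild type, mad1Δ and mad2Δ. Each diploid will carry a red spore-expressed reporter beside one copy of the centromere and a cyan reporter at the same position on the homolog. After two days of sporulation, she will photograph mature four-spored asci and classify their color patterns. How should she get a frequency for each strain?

**When do these mutants complicate scoring?**
They do so when movies are used to time meiosis I. In SK1, both reach kinetochore splitting slowly and often release Cdc14 beforehand, so release alone cannot establish anaphase onset.

**Does that affect this measurement?**
No. She is reading finished asci, whose colors show where the homologs ended up, regardless of when anaphase began.

**What should she calculate?**
Meiosis I nondisjunction gives two spores with both colors and two with neither. She should divide the number of such tetrads by all tetrads scored and compare the strains as planned.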